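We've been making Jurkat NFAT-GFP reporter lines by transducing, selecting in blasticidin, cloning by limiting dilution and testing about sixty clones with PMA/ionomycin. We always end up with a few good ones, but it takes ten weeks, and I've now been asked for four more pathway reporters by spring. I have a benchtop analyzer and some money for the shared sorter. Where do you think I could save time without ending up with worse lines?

The biggest saving is to let the sorter do your screening, and to run all four reporters in parallel, staggered by a few days. I'd expect usable pools in about four weeks and clones in seven or eight.

Transduce at roughly 20 to 30% so most cells carry one copy, and select in blasticidin for seven to ten days. Sort the unstimulated cells for low GFP to remove leaky integrants. After a few days' recovery, stimulate and collect the brightest 10 to 20%. Let GFP decay for about a week, then test the pool and freeze some. For many assays you can stop there, and a pool averages out integration effects and clonal quirks.

Where you need clones, for a large screen or long-term use, sort single cells that have gone dark again into two or three round-bottom 96-well plates, using 20% serum and up to half conditioned medium. A 100 micron nozzle helps survival. Since these cells have already switched on and off, 12 to 24 clones should be enough. Test them with and without stimulus on your analyzer, then run dose responses on the best three. Keep those growing to check stability while you start using them.

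Sort with the stimulus you'll actually use, such as TNF for NF-kB or anti-CD3/CD28 for TCR signaling. PMA/ionomycin bypasses the receptor, so it can pass Jurkats that have lost surface CD3. Strong activation also kills Jurkats, so use the shortest exposure that gives clear GFP, often 6 to 16 hours, and wash it out promptly.

Before building anything, confirm that your Jurkats respond to each ligand, because a missing receptor could cost you more time than the cloning. If the vectors aren't made yet, a constitutive fluorescent marker lets you skip blasticidin and save another week. If the budget covers only one sort per line, deposit stimulated, bright single cells directly and reject the leaky clones on your analyzer.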